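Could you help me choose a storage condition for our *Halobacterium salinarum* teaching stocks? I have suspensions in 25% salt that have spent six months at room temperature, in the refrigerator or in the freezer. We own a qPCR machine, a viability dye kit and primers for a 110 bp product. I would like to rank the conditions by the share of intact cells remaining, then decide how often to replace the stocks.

Your replacement schedule depends on silencing dead cells, which ordinary propidium monoazide staining does poorly in brine. Plain dilution risks bursting survivors, so transfer pellets into 2 M NaCl, 25 mM KCl and 15% sucrose. Give them 10 minutes with 5 mM EDTA to loosen the S-layer, then stain and illuminate. Redesign your product to about 580 bp. Both changes matter: anticipate a dead-cell delay exceeding ten cycles, but around six if you skip EDTA and three with a short product. Before ranking anything, verify that fresh cells show almost no delay and that stored survivors tolerate the buffer and EDTA.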